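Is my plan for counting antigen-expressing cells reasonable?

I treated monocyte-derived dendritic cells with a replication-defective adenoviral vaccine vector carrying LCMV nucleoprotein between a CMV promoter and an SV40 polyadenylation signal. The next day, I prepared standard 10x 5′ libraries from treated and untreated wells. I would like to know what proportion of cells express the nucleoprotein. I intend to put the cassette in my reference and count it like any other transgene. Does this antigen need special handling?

Best answer: No, your plan is fine. Doubts about capture come up when NP is transcribed by an arenavirus vector's own polymerase, which leaves it without a poly(A) tail. People then order custom primers, although the standard 5′ kit detects that RNA well enough to map tropism.

Your cassette is transcribed by host polymerase II and has an SV40 polyadenylation signal, so it yields ordinary tailed mRNA and the question never arises. Annotate the transcript from its start site, align both conditions, check background in untreated cells and empty droplets, and report NP-positive cells over total cells.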